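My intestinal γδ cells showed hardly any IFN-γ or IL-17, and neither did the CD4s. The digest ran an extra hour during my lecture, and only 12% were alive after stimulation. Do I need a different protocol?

Probably not. The extra hour of digestion is the likeliest culprit, and with 12% viability and the CD4s failing too, this run tells you little about your γδ cells. Repeat it with the normal digest time, stopping promptly with cold medium containing serum.

Include a spleen well, and check viability before and after stimulation so you can locate any remaining problem.

- If gut viability is already below about 70% before plating, shorten the digest or reduce the enzyme, and clear debris with a 40/80% Percoll gradient.

- If the cells start healthy but die during stimulation, cut it to three hours and plate no more than a million per 200 µl. Usual doses are 50 ng/ml PMA and 500 ng/ml ionomycin, with 5 µg/ml brefeldin A.

- If even the spleen makes no IFN-γ, use fresh PMA and ionomycin, confirm the brefeldin went in, and do the cytokine stain in permeabilization buffer.

I'd only try a different enzyme or protocol if a properly timed digest still gives poor viability. When a lecture clashes again, leave the washed tissue on ice in medium with serum before starting the EDTA strip. It tolerates an hour there much better than an hour in collagenase.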